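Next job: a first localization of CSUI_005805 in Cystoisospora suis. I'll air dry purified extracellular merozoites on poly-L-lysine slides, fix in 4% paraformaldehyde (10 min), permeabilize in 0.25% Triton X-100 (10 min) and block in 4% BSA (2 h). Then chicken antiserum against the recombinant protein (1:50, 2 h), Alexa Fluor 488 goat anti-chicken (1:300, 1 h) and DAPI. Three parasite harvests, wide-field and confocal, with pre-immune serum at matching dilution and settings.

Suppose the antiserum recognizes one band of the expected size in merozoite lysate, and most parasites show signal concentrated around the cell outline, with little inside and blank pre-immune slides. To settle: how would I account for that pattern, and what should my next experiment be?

A single band of the expected size and blank pre-immune slides make it reasonable to attribute the signal to CSUI_005805. A rim in confocal sections, repeated across harvests, then places the protein at the parasite's periphery.

Does that mean it faces outwards? The merozoite pellicle consists of the plasma membrane and the inner membrane complex a few tens of nanometres beneath it, well below the roughly 200 nm resolution of confocal imaging. Air drying and Triton both let antibody inside, so an external protein and one lining the pellicle would give the same outline. Omitting Triton alone would not separate them, because drying itself damages membranes.

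Intact cells will separate them. I'll incubate fresh, live merozoites with antiserum in suspension at 4 °C, wash, and only then fix and add secondary antibody. Controls will be pre-immune serum, a fixable viability dye to exclude damaged cells, and an antibody to an internal protein such as tubulin, with permeabilized parasites alongside. A rim on intact cells would show exposed epitopes, whereas staining only after permeabilization would favour an internal pellicle location or masked epitopes.

I'll account for the pattern as localization at or just beneath the merozoite surface, and next stain live, unpermeabilized merozoites to test for surface exposure.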